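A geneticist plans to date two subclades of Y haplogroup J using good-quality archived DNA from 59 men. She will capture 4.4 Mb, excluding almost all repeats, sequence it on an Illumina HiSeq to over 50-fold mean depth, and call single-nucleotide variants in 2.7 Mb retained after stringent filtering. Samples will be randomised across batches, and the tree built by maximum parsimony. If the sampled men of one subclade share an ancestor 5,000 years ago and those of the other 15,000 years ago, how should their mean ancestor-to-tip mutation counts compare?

Let's start with the clock. Expected mutations along a lineage equal rate times sequence length times elapsed time. At roughly 0.8 × 10⁻⁹ substitutions per site per year, 2.7 Mb accumulates about one mutation every 460 years.

Now we ask whether the tools suit this material. Short-read calling works best on unique sequence, while parsimony relies on a single genealogy with few repeated changes. Much of the Y is troublesome because of palindromes, repeats and similarity to the X, but she has excluded almost all repeats and filtered stringently. What remains is essentially single-copy and non-recombining, and mutations are so sparse that repeat hits will be rare. Haploidy also helps, because a real variant should appear in nearly every read.

Could errors still lengthen the branches? False calls would mostly add a similar number to every tip, pulling the ratio towards one. If the true counts are about 11 and 32, we would need around ten false calls per man to reduce threefold to twofold. With good DNA, 50-fold haploid coverage and stringent filters, a rough expectation is one or fewer, which would leave the ratio near 2.8 or above. Batch randomisation keeps those errors from favouring either subclade.

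We should also consider chance in the clock itself. Men share their deeper branches, so their counts are not independent, and averaging does not remove all the Poisson noise. A single lineage expecting 11 mutations has a standard deviation of about three, with the subclade mean doing somewhat better. That blurs the ratio but is unlikely to hide a gap of about twenty mutations.

We therefore expect the older subclade to show about three times the mean ancestor-to-tip count, roughly 32 mutations against 11, each measured from its own common ancestor. The absolute counts depend on the assumed mutation rate, but the expected ratio does not.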